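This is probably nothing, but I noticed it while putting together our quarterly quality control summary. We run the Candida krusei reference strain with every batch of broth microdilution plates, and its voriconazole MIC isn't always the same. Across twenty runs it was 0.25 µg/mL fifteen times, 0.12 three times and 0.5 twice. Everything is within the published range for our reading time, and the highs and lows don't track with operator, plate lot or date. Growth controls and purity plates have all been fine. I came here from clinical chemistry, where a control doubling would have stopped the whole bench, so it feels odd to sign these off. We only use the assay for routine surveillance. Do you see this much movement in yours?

That much movement is entirely normal for broth microdilution, and you can sign these off. I don't have runs of my own to compare, but twenty out of twenty in range, with 75% at the mode and the rest one dilution either side, is good performance.

The difference from clinical chemistry is the scale. An MIC is read in twofold steps, so a doubling is the smallest increase the assay can report. If the true endpoint lies near the boundary between two wells, a slight difference in inoculum or in judging 50% inhibition will tip it over. Accepted reproducibility is therefore plus or minus one dilution, and published control ranges usually span three or four. Your results also fall almost evenly around the mode, with no link to operator, lot or date, just as random variation should.

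For the summary, you could write: "Voriconazole MICs for the C. krusei control were within the published range in 20 of 20 runs (mode 0.25 µg/mL, range 0.12 to 0.5 µg/mL). All were within one dilution of the mode, with no association with operator, plate lot or date. No corrective action was required." Add the standard, edition and reading time you used.

If you miss your Levey-Jennings chart, plot each MIC by run on a doubling scale with the published limits drawn in. Leave out the Westgard rules based on standard deviations, which work poorly with so few possible values. What would merit a look is a result outside the range or a sustained move of the mode, such as 0.5 becoming your usual reading. You have neither, so carry on as you are.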